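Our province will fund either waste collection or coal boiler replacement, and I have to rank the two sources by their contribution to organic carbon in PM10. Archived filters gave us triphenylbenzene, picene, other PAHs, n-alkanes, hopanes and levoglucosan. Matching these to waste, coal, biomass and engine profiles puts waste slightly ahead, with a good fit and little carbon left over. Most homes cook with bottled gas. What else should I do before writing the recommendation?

Hold the ranking until you have refitted with bottled gas. Both candidates may be collecting its PAHs. Because gas can carry much more PAH per unit carbon, a contribution of only a percent or two can displace considerably more from other sources. Measuring triphenylbenzene does not protect waste, since the fit compromises across every species.

1. Add an LPG profile, or natural gas as a surrogate, leaving other settings alone. Make this your base case.
2. Tabulate every source from both runs. Waste could fall by roughly a third, and coal could also drop substantially. Support for that figure is narrow, so never apply it as a correction.
3. Compare calculated with measured triphenylbenzene. An excess in your original run suggests waste was covering for another source.
4. Accept that leftover carbon may increase while R² and χ² scarcely change. Local fuel use justifies keeping gas.
5. Substitute plausible waste and biomass profiles one by one.

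If waste and coal trade places across the runs containing gas, tell the province these data cannot rank them.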